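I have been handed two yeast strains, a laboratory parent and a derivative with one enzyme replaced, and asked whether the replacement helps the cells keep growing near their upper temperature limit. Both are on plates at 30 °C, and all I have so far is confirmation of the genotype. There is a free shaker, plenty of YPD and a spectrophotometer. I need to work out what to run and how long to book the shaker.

The usual approach is to move both strains into the heat and compare one growth curve, but that could miss a real benefit. An advantage can stay invisible for the first day or two. The likely reason, though it is untested, is that both strains start out running on enzymes and lipids made at 30 °C. That inheritance falls to about 1/2^n per cell after n doublings. Dropping the first few hours removes little of it, and leaving a saturated flask longer adds few doublings. I need repeated transfers, so I will book at least a week.

I want the parent impaired but still growing, which means about 40 °C, held within 0.5 °C. Going a couple of degrees hotter could erase the benefit.

I will preculture five colonies per strain in YPD at 30 °C and keep them as separate lineages. Each goes into 20 mL of YPD at OD600 0.1, shaking at 200 rpm in the heat. Every 24 hours I will record the density and restart at 0.1 in fresh medium, transferring 0.1 × 20 mL / measured OD600 into a final 20 mL. A matching series at 30 °C will tell me whether any benefit is specific to heat.

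Above all, I must complete seven passages even if the first two look identical. I cannot assume how long the delay will be in these strains, so I will plot every passage and extend the run if either is still drifting.

Once the trends are flat, I will compare 24-hour densities. Successive passages are not independent, so I am deciding now to average the last three for each lineage and apply a two-sided Welch's t-test to those means.

I will believe a lead that persists across passages and lineages. If one lineage jumps, I will suspect a mutation and repeat with independent transformants. If anyone needs the growth rate itself, I will record a curve in a late passage.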